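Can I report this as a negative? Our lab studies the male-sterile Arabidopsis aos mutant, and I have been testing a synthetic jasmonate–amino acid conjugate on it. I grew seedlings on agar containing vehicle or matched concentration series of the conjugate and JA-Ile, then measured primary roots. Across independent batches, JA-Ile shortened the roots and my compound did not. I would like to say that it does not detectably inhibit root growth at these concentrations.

Yes, that is a fair reading. Negative results with these conjugates become misleading when someone sprays flower buds and scores fertility. Even JA-Ile essentially fails in that assay, probably because it does not reach the enclosed anthers in time, so the assay can miss an active compound.

Your seedlings had their roots in continuous contact with the medium. There is no closed bud in the way, and JA-Ile supplied through the same agar produced its usual effect. You have no reason to develop a new delivery method.

Go ahead with the ordinary analysis. Average root lengths within each plate, treat plates as the experimental units, and account for batch. Plot length as a percentage of vehicle against concentration for both compounds, with confidence intervals so that readers can see how much inhibition you could have missed. Then state that the applied conjugate caused no detectable root inhibition over the tested range, under conditions where JA-Ile did. Keep the claim to roots, as you already have.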